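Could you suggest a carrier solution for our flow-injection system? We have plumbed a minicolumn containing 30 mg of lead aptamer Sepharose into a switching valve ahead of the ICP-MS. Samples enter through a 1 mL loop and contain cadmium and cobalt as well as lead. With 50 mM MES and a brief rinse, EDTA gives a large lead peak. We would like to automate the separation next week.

Replace the MES, which lets DNA retain divalent metals irrespective of sequence, so that a large peak proves little. Suppress this background by conditioning, loading and rinsing in 5 mM MgCl₂, pH 6.0, at 4 °C. Programme a 5 mL rinse before room-temperature, stopped-flow EDTA elution.

Monitor all three metals throughout, then repeat with a poly-T minicolumn. Aim for roughly 80% lead recovery against 10% on poly-T, with cadmium and cobalt mostly gone before elution. Those are cartridge figures, so verify them on your system, extending the rinse if poly-T retains much more.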